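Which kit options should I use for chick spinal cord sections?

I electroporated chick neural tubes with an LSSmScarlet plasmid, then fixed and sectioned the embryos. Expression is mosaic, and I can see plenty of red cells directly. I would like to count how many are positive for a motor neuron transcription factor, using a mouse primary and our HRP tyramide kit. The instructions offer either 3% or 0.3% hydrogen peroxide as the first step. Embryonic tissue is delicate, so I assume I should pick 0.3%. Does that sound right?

Use neither. Both strengths can destroy LSSmScarlet fluorescence in 15 minutes at room temperature, so you could end up with well-preserved tissue and no red cells. Any that did remain would tend to be those expressing the most plasmid, which would skew your percentage. Switching to LSSmScarlet2 or LSSmScarlet3 would not solve it, as they are vulnerable too.

Here is the order I would work in.

1. See whether you can leave the kit on the shelf. Rinse the slides three times in PBS, 5 minutes per rinse, and block in 5% normal serum containing 0.3% Triton X-100 for an hour. Apply your primary, wash, and detect it with a far-red anti-mouse conjugate. This needs no peroxide at any stage.
2. If that is too dim, use the kit but skip its first step. Run an extra section with tyramide and no HRP conjugate. If it is clean where you intend to count, there is nothing to block. Much of this background comes from blood, which perfusion removes, so look closely around vessels in unperfused embryos.
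3. Check the amplification reaction separately and keep it brief. Tyramide buffers generally include around 0.0015–0.003% peroxide, and whether your reporter withstands that is an open question.
4. If endogenous activity does obscure the nuclei, use the block but get your electroporation label another way. You can capture the red channel before staining and register the images later, or add a validated antibody against LSSmScarlet from a host other than mouse.
5. Verify your final protocol before using the good embryos. Take before and after pictures of the same cells with identical acquisition settings, and include a section that only sees buffer. Subtract background and calculate after divided by before. You want similar retention in both sections, with the weakly labelled cells still detectable.

There is not much evidence on how large the loss is in fixed sections, so that last check is worth doing. Unless it shows otherwise in your hands, treat the block as incompatible with direct LSSmScarlet imaging.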